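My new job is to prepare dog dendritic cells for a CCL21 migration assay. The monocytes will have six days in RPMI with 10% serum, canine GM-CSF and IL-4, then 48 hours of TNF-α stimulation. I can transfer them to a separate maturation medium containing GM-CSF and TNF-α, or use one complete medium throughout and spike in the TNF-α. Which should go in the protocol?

Using one medium assumes that whatever helps to build a cell is harmless afterwards. Yet signals that stabilise an early state can resist the exit from it.

Human monocyte-derived cells show this with IL-4, which blunts the CCR7, chemotaxis and T cell stimulation induced by TNF-α. I can only suspect it in dogs, but if it holds, I would wrongly record these cells as poor migrators.

I'll provisionally choose the separate medium and wash out IL-4 on the way, with three large washes in cytokine-free RPMI, since human CCR7 drops at a mere 1 ng/mL. For the first few dogs I'll return IL-4 to half the cells and compare migration, subtracting each half's own background. If IL-4 reduces it, the protocol will specify washing followed by GM-CSF and TNF-α only.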